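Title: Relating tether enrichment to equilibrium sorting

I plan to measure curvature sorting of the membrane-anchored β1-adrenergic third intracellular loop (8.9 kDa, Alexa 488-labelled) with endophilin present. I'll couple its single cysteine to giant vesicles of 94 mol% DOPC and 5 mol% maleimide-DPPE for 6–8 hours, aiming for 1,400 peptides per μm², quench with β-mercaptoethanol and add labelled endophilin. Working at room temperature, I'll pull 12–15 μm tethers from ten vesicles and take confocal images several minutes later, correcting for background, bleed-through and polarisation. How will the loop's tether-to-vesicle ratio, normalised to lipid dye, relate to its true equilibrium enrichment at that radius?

Let's first ask whether the anchored loop can move. It is attached to one lipid in fluid DOPC, and 5 mol% of a headgroup-modified DPPE should stay mixed, so we expect diffusion at roughly 1–5 μm²/s. For a 15 μm tether fed from one end, the relaxation time is about 4L²/(π²D), or 20–90 seconds. Several minutes covers that. Bound endophilin could slow things, but we would need diffusion of a few tenths of a μm²/s or less to fall well short. That would take something like a dense scaffold, which would show up as a ratio still drifting or varying along the tether.

Does anything run out or saturate? A tether of 25 nm radius has about 2 μm² of membrane, against roughly 1,000 μm² on the vesicle, so the reservoir barely changes. Each loop has about 700 nm² available and occupies roughly 25 nm², leaving room for severalfold enrichment.

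So we should expect the corrected, lipid-normalised ratio to approximate the true equilibrium enrichment at that radius and endophilin concentration. The loop sits on the outer leaflet while the dye probably reports both, which adds roughly 5–10% at radii of 20–40 nm and can be corrected geometrically. A second image a few minutes later would confirm the plateau.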